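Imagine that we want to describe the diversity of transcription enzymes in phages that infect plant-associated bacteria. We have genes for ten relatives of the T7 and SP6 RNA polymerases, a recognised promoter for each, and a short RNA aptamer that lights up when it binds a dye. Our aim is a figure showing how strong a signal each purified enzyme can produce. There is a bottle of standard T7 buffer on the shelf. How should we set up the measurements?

Measure every enzyme at pH 6.5 as well as at the standard 7.5. Some genome-mined members of these families are about two to six times brighter in aptamer assays at 6.5. By pH 7 most of that difference has vanished, so the bottle on the shelf, or even a series running down to neutral, would sell them short.

Use a buffer that really holds 6.5, which Tris does poorly, and put T7 on the plate for reference. Plot both readings, and label the axis as fluorescence. Anyone who later wants to manufacture an RNA with one of these enzymes should first compare its full-length yield at both pH values on a denaturing gel.

Now, why would an enzyme behave this way? It may be adapted to a mildly acidic habitat, but that is only a possibility. The identity of the buffer, or an effect of pH on the reporter, could also explain part of the increase. Our design does not depend on settling that. We run both conditions for all ten and pick enzymes for further study by their better signal.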